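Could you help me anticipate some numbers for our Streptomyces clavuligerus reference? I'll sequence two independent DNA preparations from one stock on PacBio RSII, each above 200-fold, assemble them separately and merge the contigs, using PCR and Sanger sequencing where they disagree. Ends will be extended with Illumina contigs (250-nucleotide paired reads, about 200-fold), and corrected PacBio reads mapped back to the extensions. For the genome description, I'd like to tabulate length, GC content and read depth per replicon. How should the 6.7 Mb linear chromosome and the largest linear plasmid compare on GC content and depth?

Your largest plasmid should be the roughly 1.8 Mb megaplasmid pSCL4, so I'd first ask whether it gets from stock to reads as efficiently as the chromosome. It is dispensable and can be lost or shortened in culture, which would lower its depth in both preparations. A substantial drop would need a large share of the mycelium to lack it, though, which is unlikely in a minimally passaged stock.

During extraction, both replicons shear into similar fragments, so size selection should treat them alike. Their covalently attached terminal proteins can drag end fragments into a phenol interface or block adapter ligation. That costs you kilobases out of megabases, which matters for finishing the telomeres but barely affects these averages. Their similar base composition also leaves little room for differential sequencing bias.

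At assembly, a false join could put plasmid sequence on the chromosome, but it would take hundreds of kilobases to distort the comparison much. Two deep, independent long-read assemblies with junction checks make that unlikely, and small indels are immaterial here.

I'd expect both to be about 72% GC, with the chromosome near 72.5% and the plasmid slightly lower, by under about one percentage point. Depth should also be similar, since the megaplasmid is held at roughly one copy per chromosome. If your total yield is just over 200-fold, expect each at roughly that per preparation, with modest differences from growth state. Calculate depth from raw reads mapped to the final assembly, separately for each preparation and platform, and exclude terminal repeats.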